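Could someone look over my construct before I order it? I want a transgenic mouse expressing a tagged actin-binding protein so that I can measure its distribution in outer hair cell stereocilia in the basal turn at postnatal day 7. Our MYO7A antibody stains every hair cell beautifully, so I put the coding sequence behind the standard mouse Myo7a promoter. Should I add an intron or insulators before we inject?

**Best answer:** Replace the promoter, because it is essentially off in basal outer hair cells. Your antibody sees several MYO7A isoforms, but that fragment follows only the canonical one, which is strong in inner hair cells, weak in apical outer hair cells and fades toward the base. Your cells apparently make their MYO7A from another transcription start, so introns or insulators are unlikely to help. Try CAG, a loxP-flanked stop cassette, your coding sequence and polyA, crossed to Atoh1-Cre. Then confirm the tag in basal outer hair cells at day 7.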